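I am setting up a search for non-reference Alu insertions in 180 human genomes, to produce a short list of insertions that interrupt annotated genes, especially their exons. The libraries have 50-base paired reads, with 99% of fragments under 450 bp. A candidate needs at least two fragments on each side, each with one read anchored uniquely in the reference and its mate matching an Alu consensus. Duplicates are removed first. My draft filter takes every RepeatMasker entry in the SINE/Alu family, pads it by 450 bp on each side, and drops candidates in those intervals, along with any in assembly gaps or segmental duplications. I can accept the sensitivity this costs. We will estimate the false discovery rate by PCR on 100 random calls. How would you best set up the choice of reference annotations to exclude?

Your padding fits your libraries. With 99% of fragments under 450 bp, few pairs can reach from outside a masked interval into a reference Alu, and requiring two independent fragments on each side makes stray long fragments or chimeras a small problem. Gaps and segmental duplications cover much of the unreliable anchoring. The mask will remove a large share of the genome, but you have accepted that cost.

Does the SINE/Alu label cover everything that your mates can match, though? A 50-base read is judged only by its sequence. Alu descends from 7SL RNA, and the 7SL genes and their hundreds of pseudogenes retain Alu-like sequence at both ends. RepeatMasker files them under srpRNA. SVA elements also contain an Alu-derived segment and have a separate label. Your draft leaves both unmasked unless they happen to lie near another excluded feature.

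At a 7SL copy, reads can anchor in unique DNA on either side while their mates match the Alu consensus, satisfying your rule without any insertion. How often depends on your matching threshold, but the same sites could recur across many genomes. Worse, many of these copies are annotated as genes, with names beginning RN7SL, and consist of a single exon. A false call there would be reported as an insertion interrupting an exon. Real exonic insertions are rare, so even a few dozen such sites could crowd your short list.

Your PCR sample would offer little warning. Among thousands of mostly real calls, 100 random picks might include one of these or none, giving a reassuring overall error rate while the subset you care about was badly contaminated.

I am confident about the homology, though less sure how many calls it will produce. I would keep your existing exclusions and add the srpRNA and SVA entries with the same padding. To catch anything those labels miss, search the reference with your Alu consensus at the sensitivity you use for mates, and pad and exclude those matches too.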